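Energy alone does not build biomass, and a test that skimps on other ingredients can report a false inability. Isolated mouse muscle illustrates this. Stretched in buffer with glucose and amino acids, it signals for growth without detectably making more protein. In complete medium it does both, possibly thanks to extra nutrients, though the critical one is unidentified.

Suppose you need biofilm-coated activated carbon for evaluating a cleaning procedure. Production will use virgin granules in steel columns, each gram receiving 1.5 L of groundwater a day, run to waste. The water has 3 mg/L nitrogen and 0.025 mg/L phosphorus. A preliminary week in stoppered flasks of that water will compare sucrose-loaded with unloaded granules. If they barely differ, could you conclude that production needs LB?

The flask is equivalent to the muscle's buffer, and sucrose to its glucose. With little nitrogen or phosphorus on hand, cells probably cannot turn the sugar into growth, and you would drop a useful preload. The muscle's cure, complete medium, does not carry over, because a column accumulates supplies from dilute water. There, sucrose remains on the granules and can support several times more biofilm than LB. Base the decision on total delivery.

1. Multiply each concentration by the litres passed per gram. Eight days here give 36 mg nitrogen and 0.30 mg phosphorus.
2. Compare these with about 1.2 and 0.26 mg. Yours suffice, but if supply ever falls far short, raise the flow.
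3. Adsorb 24 mg sucrose per dry gram for 24 hours, rinse briefly and start the columns.
4. Collect granules around day eight, since the gain is temporary.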